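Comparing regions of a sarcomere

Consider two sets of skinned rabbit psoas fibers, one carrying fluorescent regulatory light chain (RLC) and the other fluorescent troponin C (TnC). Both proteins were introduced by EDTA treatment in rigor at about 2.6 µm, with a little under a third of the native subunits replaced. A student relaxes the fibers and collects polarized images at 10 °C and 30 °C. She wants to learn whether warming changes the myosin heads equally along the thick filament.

Begin by asking where incoming protein could most easily go. One might expect even labeling, or extra RLC exchange where rigor heads are strained by their attachment to actin. Both expectations put too little label near the filament center. Under these conditions, incorporation tends to be greater outside overlap, making RLC brightest in the proximal P-zone and TnC brightest in the I-band. The probable reason is that the crowded overlap lattice hinders access. That mechanism is inferred, and not every laboratory finds the same pattern, so test for it in each preparation.

First, subtract the thin-filament length from half the sarcomere length during exchange. Here, 1.3 − 1.1 = 0.2 µm, the distance from the M-line at which overlap began. Much of the P-zone was exposed.

Second, measure the point spread function (PSF). A width around 470 nm merges the two P-zones across the bare zone, so a dark central stripe may be absent.

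Third, assign each zone a label density, ρ, convolve the model with the PSF, and fit total intensity. Allow for nonspecific binding, beginning at 10%. Fit a uniform model too, since blur dims the tips even when labeling is even.

Fourth, use the four combinations of parallel and perpendicular excitation and emission to obtain P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the angle between probe and filament axis. Because P2 is normalized for intensity, it is the appropriate reporter of conformation.

Fifth, fit zonal values at each temperature, with ⊗ denoting convolution:

observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ].

Finally, repeat this fit with uniform ρ to confirm that the answer changes little. Relaxed TnC should have flat P2 despite its uneven brightness, and sarcomere averages should agree with whole-fiber measurements. The student can then compare the change in P2 on warming across the three zones.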